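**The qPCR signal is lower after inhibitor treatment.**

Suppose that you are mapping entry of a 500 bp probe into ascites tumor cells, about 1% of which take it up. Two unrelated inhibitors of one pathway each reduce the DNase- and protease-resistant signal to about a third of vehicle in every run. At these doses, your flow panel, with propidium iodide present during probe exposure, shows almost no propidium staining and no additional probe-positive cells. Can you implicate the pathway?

The signal is the sum of protected probe across all cells, so it falls when the population retains less. Where tumor cells rarely take up DNA, certain drugs, varying by cell type, can instead inflate it 5- to 30-fold and leave their pathways untested. The usual reading holds when drug-induced entry is minor beside normal uptake.

Your panel already establishes that, as the cells exclude dye and no extra ones acquire probe. The decrease also repeats with independent drugs. Conclude that the pathway contributes to uptake, and report the reduction as measured.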